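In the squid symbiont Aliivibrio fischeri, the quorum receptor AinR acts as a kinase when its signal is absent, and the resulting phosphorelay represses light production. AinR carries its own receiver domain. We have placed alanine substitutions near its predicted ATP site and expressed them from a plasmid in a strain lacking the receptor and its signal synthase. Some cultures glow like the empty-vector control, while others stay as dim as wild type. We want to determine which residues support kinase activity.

Start with what sets brightness. In a simple model, the downstream regulator gains phosphate with rate constant ka, where a is kinase activity relative to wild type, and loses it with rate constant d. Its steady phosphorylated fraction is

f = ka/(ka + d).

Light falls as f rises:

L = Lmin + (Lmax − Lmin)/[1 + (f/K)^n],

where K gives half-repression and n sets steepness. Any activity that keeps f well above K yields L ≈ Lmin. A dim culture thus establishes only that a exceeds some threshold, which could be far below 1. Overexpression may lower that threshold further. Neither replicates nor receptor blots can recover a from this flat region, so we must measure autophosphorylation itself.

For isolated histidine labeling, label per protein is approximately y = Y[1 − exp(−rt)], with plateau Y and rate constant r. Late samples approach Y regardless of r, whereas early samples follow y ≈ Yrt. This leads to the procedure.

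1. Confirm that bright mutants contain receptor, and regard dim mutants as undecided.

2. Replace the receiver aspartate with alanine in the reference and all variants, preventing onward transfer.

3. Purify them, dim mutants first, together with a phosphoacceptor histidine-to-alanine negative control.

4. Locate the linear interval with a reference time course.

5. React equal protein amounts with [γ-32P]ATP over that interval, then perform SDS-PAGE, autoradiography and Coomassie staining. Complete at least three repeats.

6. Compute y = (label − background)/protein and estimate a = slope(variant)/slope(reference).

7. Select a cutoff outside reference preparation variability, such as the arbitrary value 0.5. Confidence intervals overlapping it remain undecided.

Low a identifies an important residue, whose defect was masked if the culture was dim. Normal a with normal repression means unimportant under these conditions. Normal a with failed repression calls for examining phosphotransfer, phosphatase activity and localization. Report both measurements.

Finally, test weak variants for aggregation by size-exclusion chromatography. Repression implies some activity, so a repressing variant with no detectable label suggests a damaged preparation or an insufficiently sensitive assay.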